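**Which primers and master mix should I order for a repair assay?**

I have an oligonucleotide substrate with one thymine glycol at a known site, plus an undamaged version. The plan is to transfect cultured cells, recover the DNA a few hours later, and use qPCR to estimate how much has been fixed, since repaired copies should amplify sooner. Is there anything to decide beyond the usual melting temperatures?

**Best answer:** Yes. Have one primer cover the lesion with its penultimate base, an A, and finish one nucleotide past it (+1). Buy non-proofreading Taq. Expect unrepaired DNA to lag by roughly five to six cycles, which shrinks to about one with a proofreading mix.

A conventional primer that stops short gives more background, because polymerase leaks through thymine glycol. Overlapping the site actually strengthens the block. The best endpoint may vary with sequence, so test −1 through +2 on both pure templates and keep the biggest separation with efficient control amplification.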